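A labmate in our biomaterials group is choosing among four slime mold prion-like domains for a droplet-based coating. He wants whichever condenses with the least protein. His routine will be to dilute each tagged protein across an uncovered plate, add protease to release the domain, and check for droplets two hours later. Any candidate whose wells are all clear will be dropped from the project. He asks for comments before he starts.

My main objection is to discarding candidates at two hours. A prion-like domain freed from its tag can be above its threshold and show nothing for most of a day's work. This is known for purified FUS domain, which can take about 10 hours to lose its clarity. The lag for the slime mold proteins should be treated as unknown, with 12 hours as a starting incubation. As written, the screen could favor the quickest candidate and throw away the one that needs the least protein.

Leaving the open plate out longer would introduce another error, because evaporation concentrates each well. He should use chambers sealed immediately after adding 1 µM protease, and extend the series to around 300 µM for weak candidates. A separate aliquot, tested after about 30 minutes, will show whether the tags have come off.

I recommend that he incubate all four series at 20°C, image each at 12 hours, and choose his coating protein from those apparent thresholds, with the incubation time written next to each.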